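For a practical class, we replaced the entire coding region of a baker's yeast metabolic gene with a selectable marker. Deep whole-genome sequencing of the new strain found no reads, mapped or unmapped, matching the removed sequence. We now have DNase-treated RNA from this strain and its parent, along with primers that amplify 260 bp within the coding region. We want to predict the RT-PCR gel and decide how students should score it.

Begin with what makes a band. Any reverse-transcribed RNA carrying both primer sites can serve as template, as can stray DNA. Thus, total template = target cDNA + cDNA from matching loci + contaminating DNA.

Deleting the gene removes the first term. DNase treatment reduces the third, and no-RT and water controls check it. Neither measure touches the second. That term matters when a spliced message has been reinserted elsewhere as a retrocopy and is transcribed, a particular concern in mammals. A real null can then give a normal-sized product, which must be assigned by sequencing or diagnostic digestion.

Here, however, the removed sequence is absent from all the genomic reads. A matching copy would have contributed reads even if the reference assembly had missed it. The second term is therefore zero, and ordinary presence-or-absence scoring follows.

Have students amplify both strains' cDNA alongside no-RT and water controls, with ACT1 as a check on cDNA quality. They should expect 260 bp from the parent and nothing from the deletion strain. A band of that size in the latter calls for checking contamination or swapped tubes.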